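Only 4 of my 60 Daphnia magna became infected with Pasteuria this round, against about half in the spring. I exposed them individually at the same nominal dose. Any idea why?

My first suspect is a change in the match between host and parasite. Pasteuria infection depends strongly on both genotypes, so a different clone, a shift in a mixed culture, or a new spore batch can take you from half infected to almost none. Even passaging a mixed isolate through one clone can narrow its host range. Check what you used against your spring records, and return to that pairing if it differs.

If both are unchanged, suspect a lower effective dose. Spores settle quickly, immature stages and debris can inflate counts, and repeated thawing may reduce infectivity. Recount mature spores in a haemocytometer, vortex between doses, and store single-use aliquots at minus 20 °C.

Next come the animals and exposure conditions. Older Daphnia are less susceptible, while larger volumes or extra algae can reduce spore uptake. I'd expose animals under three days old in 20 ml at 20 °C, with light feeding for 48 hours or more before topping up. Scoring early also misses infections, especially in a cooler room, so keep any survivors until day 30 to 35. Look for large, reddish animals with empty brood chambers, and crush a few apparently healthy ones to check for spores. If many died before scoring, you may have lost infected animals too.

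The quickest way to separate these is an attachment test. Give about ten animals fluorescently labelled spores and examine the oesophagus within an hour or so, alongside a known susceptible clone. Attachment only in the control points to host genotype, while none in either points to the spores or labelling. Good attachment in both suggests dose, viability or conditions.

For the next round, compare current and spring spores, if any remain, at your usual dose and ten times that, with about 20 animals per group plus unexposed controls. If a higher dose rescues infection, recalibrate the stock. If nothing does, grow fresh spores in a known susceptible clone.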